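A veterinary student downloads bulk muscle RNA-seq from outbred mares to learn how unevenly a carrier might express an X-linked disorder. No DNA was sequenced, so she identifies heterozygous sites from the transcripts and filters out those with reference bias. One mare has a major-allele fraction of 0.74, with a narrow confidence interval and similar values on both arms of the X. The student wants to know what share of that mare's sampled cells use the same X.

**Question 1. Can she answer 74% yet?**

No. Some public libraries are imbalanced throughout the genome, even after reference-bias filtering, and their X estimates can be just as precise and uniform. Pooling, contamination and chimerism are plausible causes, although none is established. So far she has only an X-linked allelic imbalance.

**Question 2. What should she compute next?**

She should analyze the two autosomes nearest the horse X in length, using this mare's reads and exactly the same variant calling, filters and fit. For each chromosome, she needs at least ten SNPs. She folds their reference fractions as x = max(r, 1 − r), then fits Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, with μ between 0.5 and 1. If either autosome gives 0.60 or more, she excludes the mare.

**Question 3. Suppose the autosomes give 0.54 and 0.66. What follows?**

The mare is excluded, because whatever affects one autosome might also affect the X. Had both fallen below 0.60, roughly 74% would be a reasonable reading, although X-specific artifacts would remain possible.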